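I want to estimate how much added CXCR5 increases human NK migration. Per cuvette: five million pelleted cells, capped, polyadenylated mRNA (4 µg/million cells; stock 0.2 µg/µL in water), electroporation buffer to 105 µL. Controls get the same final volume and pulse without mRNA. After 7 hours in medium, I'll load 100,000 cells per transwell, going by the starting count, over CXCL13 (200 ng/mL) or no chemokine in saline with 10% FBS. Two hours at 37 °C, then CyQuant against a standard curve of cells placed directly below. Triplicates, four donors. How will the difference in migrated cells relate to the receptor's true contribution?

Following the cells from the pellet, the first place to lose them is the cuvette. Five million cells need 20 µg of mRNA, which at 0.2 µg/µL is 100 µL of water. That leaves only 5 µL for buffer, so these cells sit at roughly 5% of normal tonicity, a little more with pellet carryover, while the controls sit in full buffer. A tenth of the volume as water would usually be tolerable, but this much will swell and lyse many cells, especially once they are pulsed. The low conductivity also means that identical settings won't give equivalent treatment.

That loss carries into the transwell because you load by the starting count. The nominal 100,000 mRNA-treated cells will include far fewer live ones, and injured survivors may translate and migrate poorly. CyQuant then reports nucleic acid below the membrane, so cells that died earlier look like cells that didn't respond. Some DNA from lysed cells could pass through, but it should do so with or without CXCL13. Subtracting the no-chemokine wells removes that background without restoring the missing responders.

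Your difference will therefore probably underestimate CXCR5's contribution badly, and could be zero or negative even if the receptor works. Concentrate the mRNA to about 2 µg/µL so that it takes up 10 µL, and give controls the same volume, ideally containing an irrelevant mRNA. At 7 hours, check surface CXCR5, recount and load equal numbers of viable cells, then compare CXCL13-dependent migration as a fraction of that input.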